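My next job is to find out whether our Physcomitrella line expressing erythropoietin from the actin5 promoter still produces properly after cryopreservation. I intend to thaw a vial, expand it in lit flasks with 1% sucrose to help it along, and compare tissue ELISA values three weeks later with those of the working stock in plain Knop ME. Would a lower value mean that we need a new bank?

It would not, because I would have changed the medium as well as the storage history. Sucrose alone wipes out the tissue ELISA signal within two to three weeks in one illuminated actin5 producer line. I don't know whether ours shares that response, but if it does, I could throw away a perfectly good bank.

Sampling early would not clear the medium of suspicion either. In the affected line, cultures accustomed to sucrose still match sugar-free ones at the end of the first week.

So both stocks need to grow in Knop ME without sugar, under the same light. If the thawing procedure involves sugar, I will passage the recovered moss without it until the tissue is essentially all new growth. Then I will inoculate replicate flasks equally, harvest them together, and compare product per gram on one plate. Adding 10 µM NAA is a way to try for more yield later, once stability is settled.

I am dropping the sucrose, and will question the bank only if the thawed moss falls short under matched conditions.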